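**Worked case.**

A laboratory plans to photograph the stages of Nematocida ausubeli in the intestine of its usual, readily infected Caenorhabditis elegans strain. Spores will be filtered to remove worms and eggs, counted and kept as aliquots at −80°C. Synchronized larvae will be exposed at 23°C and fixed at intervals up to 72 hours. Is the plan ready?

Stray worms from the source culture are the usual worry, but filtration removes them.

The less obvious issue is the use of preserved material in place of fresh, since freezing or ageing may wear down an activity that was barely sufficient. Such spores can apparently lose a marginal host, so a survey must try never-frozen ones before calling a species uninfected, however good its permissive control.

That failure needs a host near the limit of susceptibility. Here the only host is readily infected, and frozen aliquots are suitable for routine infections of such animals.

The work can proceed. Thaw an aliquot, apply the customary dose, keep a spore-free plate for comparison, and photograph meronts and spores as they appear.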